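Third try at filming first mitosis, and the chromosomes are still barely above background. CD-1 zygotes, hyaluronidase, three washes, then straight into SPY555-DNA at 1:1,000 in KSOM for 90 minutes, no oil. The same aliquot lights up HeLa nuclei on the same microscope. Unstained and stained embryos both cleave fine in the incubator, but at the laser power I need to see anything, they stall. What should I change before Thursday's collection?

My best bet is poor loading through the intact zona, with phototoxicity causing the stalling. Removal can brighten zygotes considerably, though the gain is uncertain, so compare intact siblings.

- Before staining, dip in acid Tyrode's just until the zona dissolves, then wash immediately through several KSOM drops. Pipette gently, as they become sticky and fragile. Keep probe present while filming and reset the laser power.
- If still dim, load for three to four hours. Compare 1:1,000 and 1:500, each with and without 10 µM verapamil to block efflux, and check cleavage.
- Judge brightness at metaphase, because pronuclear chromatin is diffuse and dim even when labeled.
- If chromosomes fade with depth, use a water or silicone objective.
- Open the pinhole or bin pixels, and take 2 to 3 µm steps every five minutes, starting near mitosis.

Prevent evaporation with good humidification, and keep unilluminated controls, including zona-free ones, on the stage to check for chamber or acid damage. If staining still fails, inject or electroporate H2B-mCherry mRNA.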